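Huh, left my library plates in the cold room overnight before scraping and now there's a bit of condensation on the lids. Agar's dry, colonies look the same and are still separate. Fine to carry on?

Yes, carry on. Condensation on the lids is normal after a night in the cold room, and dry agar with separate colonies means nothing has run together. One night at 4 °C shouldn't noticeably change the library's representation for ordinary lab strains.

Keep the plates upside down until you open them, and shake or wipe the water off each lid so it doesn't drip on the agar. Then scrape as usual, mix the pooled suspension thoroughly, and freeze several aliquots at −80 °C in 15 to 20% glycerol so you never need to refreeze one.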